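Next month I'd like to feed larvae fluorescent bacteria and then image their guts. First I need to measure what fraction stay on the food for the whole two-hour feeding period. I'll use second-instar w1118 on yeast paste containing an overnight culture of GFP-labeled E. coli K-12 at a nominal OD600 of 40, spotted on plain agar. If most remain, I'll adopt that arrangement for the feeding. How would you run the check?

Plain agar is the customary surface for this, and its weakness is that it can conceal escape from live, stationary-phase Ecc15. Second instars stay on yeast containing that bacterium on plain plates but quickly leave on LB or apple agar, perhaps because the nutrients let the cells make an aversive signal. You are using E. coli, however, and at your dose larvae stay on it for a few hours even on LB. There is no rapid escape for plain agar to mask, and you are measuring retention on the very surface you will use for feeding. Your design can stand.

1. Pellet the overnight culture, wash away the spent medium and resuspend the cells in PBS at OD600 200.
2. Stir 100 µL into 0.5 g of yeast to reach your nominal OD600 of 40. Make a control paste with 100 µL of PBS.
3. Spot 100 µL of paste in the center of each plain agar plate. Prepare several plates of each food, all dried and handled alike.
4. Rinse age-matched larvae and gently put the same number, about twenty, on each patch. Keep the lids on and the temperature and light uniform.
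5. Film the plates for two hours, so that you can distinguish larvae that stay throughout from those that wander off and return. Include any on the wall or lid among the departures.
6. Calculate retention for each plate and compare the two foods, using plates as replicates. Repeat with a fresh culture on another day.
7. Inspect a few rinsed larvae for gut fluorescence, since sitting on food does not prove that they have eaten it.

Expect most larvae to remain on both pastes. If many leave the control too, look for drying or rough handling. If retention is high and the guts fluoresce, take the result at face value and do your two-hour feeding on plain agar.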